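Seeing neurons survive a glycolysis inhibitor in abundant glucose, you might declare that inhibitor-to-glucose ratio safe. Yet scaling both down increases death, even at glucose levels tolerated alone. Possibly the cells need a minimum flow of fuel, which the richer mixture still supplies.

Two strains of dairy bacteria can also seem alike, barely digesting themselves in buffer at 30 °C. At 37 °C, without detergent, one breaks down faster, possibly owing to a membrane difference. In each example, an easy condition hides something that a harder one uncovers.

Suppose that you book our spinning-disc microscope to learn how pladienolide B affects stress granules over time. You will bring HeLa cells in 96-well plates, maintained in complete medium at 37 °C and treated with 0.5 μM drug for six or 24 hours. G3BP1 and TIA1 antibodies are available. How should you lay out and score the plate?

So far, nothing in this plan taxes the cells, and weaknesses seldom show without a load. Complete medium is your abundant glucose or cool buffer. Vehicle wells will be almost empty of granules, hiding any loss, while any drug-induced spots would suggest a gain. Unlike the neurons' modest fuel reduction, your challenge should provoke nearly every control cell.

Splicing inhibition suppresses canonical granules, so at each time we recommend vehicle and drug, both with and without 0.25 mM arsenite for the closing 30 minutes. Measure area as well as percentage positive, expecting smaller granules at six hours and almost none at 24. Reserve wells for eIF3b, eIF4B and RPS6 staining, cycloheximide (100 μg/ml, 30 minutes) and ISRIB (5 μM, three hours beforehand). Madrasin puncta carry both your markers, yet lack these three and survive both drugs.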